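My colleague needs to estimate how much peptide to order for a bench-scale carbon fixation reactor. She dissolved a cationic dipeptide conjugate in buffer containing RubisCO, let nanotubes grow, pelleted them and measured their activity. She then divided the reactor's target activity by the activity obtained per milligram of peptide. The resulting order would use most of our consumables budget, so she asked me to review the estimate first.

Activity per milligram of scaffold depends on whether the enzyme met unassembled peptide. Cationic dipeptide conjugates can inhibit RubisCO as monomers even though their finished tubes bind it with little harm. Her preparation exposed it to monomer, so the order could be around ten times too large.

The mechanism is unknown and the evidence covers few peptides, so she should assay enzyme alone, with fresh monomer and with isolated tubes, matching the peptide concentrations. If only monomer inhibits, she should rebuild the estimate.

1. Briefly sonicate 10–20 mM peptide in enzyme-free buffer and leave it for three days at room temperature.
2. Spin at about 400,000 g for one hour at 4 °C, discard the supernatant and resuspend in fresh buffer.
3. Add a range of RubisCO amounts, incubate for 16–20 hours at 4 °C, then pellet, resuspend and assay.

She can then divide the reactor target by the best reproducible activity per milligram of scaffold, allowing extra for the peptide discarded in step 2.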